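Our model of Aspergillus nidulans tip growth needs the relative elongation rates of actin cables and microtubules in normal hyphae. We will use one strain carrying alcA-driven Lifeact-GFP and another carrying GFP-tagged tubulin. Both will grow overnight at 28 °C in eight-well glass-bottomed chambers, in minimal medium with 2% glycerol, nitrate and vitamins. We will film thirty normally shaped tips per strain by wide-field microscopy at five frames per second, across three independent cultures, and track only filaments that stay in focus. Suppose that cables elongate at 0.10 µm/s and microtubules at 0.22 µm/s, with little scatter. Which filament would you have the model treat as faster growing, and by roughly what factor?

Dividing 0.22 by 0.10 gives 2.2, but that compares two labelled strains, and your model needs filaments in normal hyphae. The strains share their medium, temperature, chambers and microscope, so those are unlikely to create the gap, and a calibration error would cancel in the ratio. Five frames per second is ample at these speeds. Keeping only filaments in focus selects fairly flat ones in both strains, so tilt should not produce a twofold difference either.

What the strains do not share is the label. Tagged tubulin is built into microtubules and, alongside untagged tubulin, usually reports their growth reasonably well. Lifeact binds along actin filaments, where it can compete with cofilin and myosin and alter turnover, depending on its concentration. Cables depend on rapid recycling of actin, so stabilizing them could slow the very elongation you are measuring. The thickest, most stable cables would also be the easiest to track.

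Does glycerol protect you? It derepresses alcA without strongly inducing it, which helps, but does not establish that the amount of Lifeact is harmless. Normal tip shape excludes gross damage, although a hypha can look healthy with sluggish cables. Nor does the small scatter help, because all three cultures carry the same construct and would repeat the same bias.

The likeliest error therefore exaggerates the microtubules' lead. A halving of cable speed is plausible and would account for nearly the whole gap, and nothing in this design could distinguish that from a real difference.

What if Lifeact has cut the speed to a fifth instead? You could still see normal tips and tight scatter, yet native cables would grow at 0.5 µm/s and outrun the microtubules. Your data therefore cannot even fix the order, and they give no special support to a tie. Changing the marker would tell you far more than filming additional tips.

The actual size of the error cannot be reasoned out and has had to be measured, though the evidence so far is limited. Lifeact driven by alcA on glycerol tends to slow cables around sixfold, whereas cables marked with GFP-tropomyosin at near-native levels grow at roughly 0.5 to 0.6 µm/s. Filming a few tropomyosin-labelled tips would expose a gap that large. It must be a separate strain, since in a shared cell both markers would report the same stabilized cables.

I would expect cables to be the faster filament, by roughly two to three times. Because your 0.10 µm/s risks being a labelling artefact, remeasure with alcA-driven GFP-tropomyosin on 2% glycerol, and give the model that rate.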